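What we believe we have removed often lingers strongly enough to act. Speech researchers use software to erase small vowel deviations from what speakers hear. Around half can remain, probably because tracking and filtering are imperfect. If speakers go on correcting themselves, you might wrongly decide that they don't need hearing to do it.

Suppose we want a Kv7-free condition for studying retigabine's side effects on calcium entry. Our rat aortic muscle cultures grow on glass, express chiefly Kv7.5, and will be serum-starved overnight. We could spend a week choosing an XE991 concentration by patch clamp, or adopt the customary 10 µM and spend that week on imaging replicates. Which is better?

Again, a nominal setting could be mistaken for actual removal, letting the remainder pass for another mechanism. The blocker dose is our software setting, and unblocked current is the deviation still reaching the headphones. Retigabine's intended action would be logged as a side effect, however many replicates we ran.

Take the patch clamp. Unlike Kv7.4, channels containing Kv7.5 can retain about half their current in 10 µM XE991, and overshoot baseline when 10 µM retigabine follows. Results differ among laboratories, so test your own cultures. Increase XE991 until Kv7 current is nearly abolished, confirm that it stays so with retigabine, and image at that concentration.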